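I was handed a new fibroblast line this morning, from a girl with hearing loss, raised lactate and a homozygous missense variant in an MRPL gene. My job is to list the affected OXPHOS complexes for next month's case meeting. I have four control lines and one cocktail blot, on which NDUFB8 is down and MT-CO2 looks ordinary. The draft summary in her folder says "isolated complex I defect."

I can't sign that yet. It clears complex IV on MT-CO2 alone, and that protein can persist despite real deficiency, even though mitoribosomes make it. For now I'll write "undetermined." The band is no argument for a benign variant or a mild defect.

My priorities are COX4 and enzyme activities. COX4 runs at about 17 kDa, close to NDUFB8, so I'll give it its own membrane. I'll normalize to total protein, since COX4 itself may be depleted. I'll also expand all five lines for respiratory chain assays, whatever the blots show.

If I can get instrument time, I'll add whole-cell proteomics. For each subunit I'll plot log2(patient/control mean), grouped by complex and by large or small mitoribosomal subunit, and look for whole groups shifting. Complex II should stay put. A slight complex III loss might emerge, and both ribosomal subunits could be down.

I should fix my rules now. Activity below our reference range makes complex IV deficient. Either marker, or the subunit group, falling reproducibly below the control range means reduced abundance. "Unaffected" requires normal activity plus several normal subunits.

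To tie any deficit to the gene, I'll transduce her cells and control cells with wild-type cDNA or empty vector, then calculate patient/control ratios within each vector. Only the cDNA should help, and MT-CO2 may not move at all. Rescue could be partial, so I'll include uncoupled respiration, because maximal rate and spare capacity can recover more clearly than basal rate. Any statement about translation itself will need pulse labeling.

The evidence for this pattern comes from very few patients. MT-CO2 does fall in some of these disorders, and COX4 may not always be more sensitive, so I'll compare both against activity. My conclusion will cover fibroblasts only, as her heart and muscle could be worse affected.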